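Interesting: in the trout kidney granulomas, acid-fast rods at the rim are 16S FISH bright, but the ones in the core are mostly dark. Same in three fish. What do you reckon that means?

My best bet is that the core bacteria have fewer ribosomes because they are growing slowly, dormant or dead, while those at the rim are more active. That fits a hypoxic, necrotic centre, and acid-fast walls can persist after the RNA has gone. Three fish make the pattern convincing, but a staining artefact could repeat too.

The main alternative is poor probe access, since stressed mycobacteria can thicken their envelopes. Autofluorescence or melanin could also hide dim rods, which a no-probe section and a brightfield look should reveal.

I'd first run a permeabilisation series on adjacent sections, say 10 mg/mL lysozyme for 30 and 60 minutes at 37°C, with and without achromopeptidase, or try a PNA probe, which enters mycobacteria more readily. If the core catches up with the rim, access was the problem. If it stays dark, low rRNA is more likely, but neither enzyme removes the capsule or mycolic acids. To test those barriers, work from the outside in with RNase inhibitor: amylase and pullulanase, SDS, proteases, brief acid, mycolate esterases (lysin B and trehalose dimycolate hydrolase), lysozyme, then heat retrieval. This M. tuberculosis approach doesn't always help and may not transfer to fish mycobacteria, so check it against a mock-treated section. Compare small cellular granulomas with large necrotic ones on the same slide, measuring intensity per rod against local background.

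Separating dormant from dead is harder, and 16S alone won't do it. Microdissecting rim and core for RT-qPCR of precursor rRNA, normalised to bacterial genome copies, would test activity independently of probe entry. Showing viability takes fresh tissue, so save some unfixed cores from the next fish for culture. For now, I'd describe them as acid-fast rods with low detectable 16S rRNA.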